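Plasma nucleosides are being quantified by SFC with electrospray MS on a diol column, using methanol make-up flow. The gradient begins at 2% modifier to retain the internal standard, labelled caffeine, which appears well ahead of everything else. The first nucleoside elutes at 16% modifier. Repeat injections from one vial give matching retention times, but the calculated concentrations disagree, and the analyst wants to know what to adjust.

Suspect spray pulsing. In CO2-rich mobile phase, the electrospray can fluctuate despite make-up flow and steady retention, so the early standard's area scatters and carries that scatter into every concentration. Raise the starting modifier to a few points below what the first analyte needs, here about 12%. Evidence for this fix is preliminary, so compare raw area and ratio RSDs over about six spiked plasma injections at each start. Check that the nucleosides remain resolved. If the standard merges with the solvent front, replace it with one that elutes among them.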